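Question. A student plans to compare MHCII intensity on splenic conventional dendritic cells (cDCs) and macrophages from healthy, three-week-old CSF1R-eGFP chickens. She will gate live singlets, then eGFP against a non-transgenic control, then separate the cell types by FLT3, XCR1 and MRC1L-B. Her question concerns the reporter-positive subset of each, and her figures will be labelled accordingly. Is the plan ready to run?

Model answer. A label decides which cells enter this analysis. That misleads when it reaches only part of a population but is taken to represent the whole. Similarly, in cultures given several plasmids, one marker cannot vouch for expression of all the others.

Here, an eGFP gate would understate total cDCs by about a fifth, because some have little or no fluorescence despite normal surface CSF1R. A total would require gating FLT3 against XCR1 on all live singlets.

However, she claims no total. Cells without the reporter fall outside her question by definition. She should run the plan as written, gating eGFP first and labelling both subsets as reporter-positive.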